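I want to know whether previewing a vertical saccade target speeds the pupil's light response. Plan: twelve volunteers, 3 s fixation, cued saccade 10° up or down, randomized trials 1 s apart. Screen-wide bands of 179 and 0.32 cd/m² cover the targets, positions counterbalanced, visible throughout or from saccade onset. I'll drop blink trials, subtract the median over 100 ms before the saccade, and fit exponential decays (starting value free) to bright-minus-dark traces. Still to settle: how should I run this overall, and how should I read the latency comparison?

Let's start with where this method comes from. Preview designs with bright-minus-dark subtraction suit horizontal saccades, where the two sides are roughly equivalent in light sensitivity and the eyelid barely moves. Going vertical, we lose both properties, so we should check whether we need them.

The upper field can drive the pupil more strongly, so three seconds with the bright band on top could leave a smaller starting pupil. But with counterbalancing, bright-target trials are half bright-above and half bright-below, and so are dark-target trials. The offset cancels when we weight those cells equally. Baseline subtraction and the free starting value absorb what little level difference remains. To fake a latency shift, we'd need a drift that tracks target brightness, which is unlikely in the pooled data. It could appear if we analysed upward saccades alone, because brightness and layout are then tied together.

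Vertical gaze also changes apparent pupil size through foreshortening and lid coverage. That can be large, but bright and dark trials share the same eye movements, so it mostly subtracts out too.

Then there's display lag. If the bands appeared well after landing, we'd hand the preview condition a head start. A 10° saccade lasts roughly 40 to 50 ms, so a fast gaze-contingent update should arrive in flight. We can verify that with a photodiode and drop late updates.

So we can run this as planned. We align to saccade onset, average the direction and layout cells equally after blink rejection, fit each person's two difference traces with an explicit onset delay, and compare the twelve paired latencies. Earlier divergence with continuously visible bands means that preview speeds the light response. Divergence sooner than roughly 200 ms after saccade onset, about the reflex's minimum delay, would further indicate that the response was initiated before the eyes moved.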